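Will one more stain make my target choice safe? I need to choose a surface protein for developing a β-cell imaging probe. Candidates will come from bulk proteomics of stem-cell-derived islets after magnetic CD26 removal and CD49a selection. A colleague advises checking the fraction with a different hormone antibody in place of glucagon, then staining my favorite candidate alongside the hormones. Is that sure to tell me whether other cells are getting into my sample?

Yes, for δ cells, provided the pair is insulin and somatostatin and the stain works. That pairing reveals their carryover, although it hasn't been compared directly with other panels. It won't remove them.

With insulin and glucagon alone, δ cells stay anonymous, and you could build a probe against one of their proteins. In one human embryonic line under one protocol, they end up in the selected fraction and can approach a sixth of it. Labs disagree on this, so your own count should guide you.

Stain unsorted and selected cells for the two hormones plus DNA, and run a slide without primaries. Go through several hundred nuclei, counting somatostatin-only cells and watching for attached pairs that pass as double positives. No somatostatin in either sample means the stain needs verifying. If carryover is appreciable, report it and treat the proteome as β-enriched.

Then co-stain each finalist with insulin and with somatostatin. Clear β-cell signal with negligible δ-cell signal argues against a δ source. Take the candidates with that pattern forward.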